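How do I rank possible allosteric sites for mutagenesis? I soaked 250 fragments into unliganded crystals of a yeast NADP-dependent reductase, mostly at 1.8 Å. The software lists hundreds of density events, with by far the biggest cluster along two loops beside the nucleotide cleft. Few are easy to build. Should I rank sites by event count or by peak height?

Use neither yet, because your leading site may contain no fragments. Without NADP, those loops can differ between crystals, and PanDDA reports such differences as events even at high resolution. Look for the same cluster in solvent-only crystals. If it persists after you complete the model, co-crystallize with saturating NADP and screen again. Aim for L/(L + Kd) above 0.95, where L is free cofactor and Kd its dissociation constant. An allosteric search does not need that cleft empty. Improvement is not guaranteed, so pilot first, then rank sites by convincingly built ligands.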